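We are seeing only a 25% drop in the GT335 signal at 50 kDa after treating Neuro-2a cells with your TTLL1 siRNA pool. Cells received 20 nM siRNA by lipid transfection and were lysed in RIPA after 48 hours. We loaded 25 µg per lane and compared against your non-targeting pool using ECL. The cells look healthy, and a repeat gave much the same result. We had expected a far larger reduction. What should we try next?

I would measure TTLL1 mRNA by RT-qPCR at 24 to 48 hours and extend the blot to 72 and 96 hours. A 25% drop is compatible with good knockdown, because GT335 detects the branch point of glutamate chains of any length on both α- and β-tubulin, including those made by other TTLLs.

If mRNA is down by 70% or more, the pool is working, and the remaining signal probably reflects other enzymes and modification that has yet to turn over. Retransfect at 48 hours for the longer time course and probe with polyE, which detects longer chains and may show TTLL1 loss more clearly.

If mRNA falls less than that, optimise delivery with a validated positive control siRNA. Try reverse transfection at 30 to 50% confluence with 10, 25 and 50 nM siRNA and two lipid amounts. If the control works but TTLL1 stays high, switch to independent siRNAs or CRISPR.

Your blot may also be compressing the difference, since tubulin from 25 µg can saturate ECL. You can check this now by running 2.5, 5, 10 and 25 µg of your existing lysates. Quantify within the linear range against total α-tubulin.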